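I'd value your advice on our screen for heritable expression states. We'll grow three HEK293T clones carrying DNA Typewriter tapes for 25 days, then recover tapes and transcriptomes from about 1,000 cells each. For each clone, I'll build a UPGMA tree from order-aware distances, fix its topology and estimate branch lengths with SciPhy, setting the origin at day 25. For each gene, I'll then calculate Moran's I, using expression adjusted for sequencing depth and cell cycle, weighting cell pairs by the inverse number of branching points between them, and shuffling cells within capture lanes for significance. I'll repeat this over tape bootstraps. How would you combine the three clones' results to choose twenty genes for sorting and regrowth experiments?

What your trees can detect depends on how sparsely you sample them. At roughly a division per day, each clone could reach millions of cells, so a cell's closest relative among 1,000 sampled will typically have split from it around days 10 to 13. You are therefore screening mainly for states that last about two weeks or longer. That suits sorting and regrowth, and it makes late tape saturation less worrying, since most of the informative branching happens early.

Your weights also favor broad patterns. A sister contributes a weight of one, while a thousand distant cells, each perhaps twenty nodes away, contribute about fifty together. Moran's I will probably be small even for good candidates, and its scale will depend on tree shape. The permutations remain valid, but I would not average raw values across clones. SciPhy's branch lengths never enter these weights, so dating errors cannot affect the ranking. Your adjustments and bootstraps reasonably cover depth, cell cycle, lanes and uncertain topology.

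The larger risk is that long-lived differences between big clades are also what chromosome gains and losses produce, and HEK293T is karyotypically unstable. Going from three copies to four could raise hundreds of genes by about a third, plausibly as much as the states you want. Those genes could survive every bootstrap and even breed true after sorting. Agreement between clones helps, although recurrent changes could still get through.

I would rank genes within each clone by their median permutation z-score across bootstraps, retain those passing a 5% false discovery rate in at least two clones, and order them by mean percentile rank across all three. Before selecting, average expression over windows of about 100 neighboring genes in each clade, leaving out the candidate, and discount a clone's support wherever the candidate tracks a regional shift. Then take the top twenty remaining genes that you can sort on in live cells.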